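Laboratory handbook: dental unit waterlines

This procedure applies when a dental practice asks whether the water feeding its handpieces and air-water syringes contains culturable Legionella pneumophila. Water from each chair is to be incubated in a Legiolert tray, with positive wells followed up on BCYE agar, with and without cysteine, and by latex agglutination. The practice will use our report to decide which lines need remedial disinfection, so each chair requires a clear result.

1. Report wells that confirm normally as positive. Record any that grow without cysteine or fail latex as presumptive L. pneumophila, and keep the tray. This is the step that matters most. In Legiolert-enriched Southern Nevada groundwater, some wells containing the species give sparse, slow growth without cysteine and no Oxoid latex reaction. Dental water is untested, so assume that rejection on those results could clear a contaminated chair.

2. Take 1 mL of fluid from a large positive well and spin it for 2 minutes at 13,000 × g. Do not wait for isolated colonies, which cost at least two more days for little benefit.

3. Choose mip qPCR or MALDI-MS for the pellet. One is enough, because each identifies the species regardless of cysteine requirement or latex reactivity.

4. For qPCR, take up the pellet in 200 µL molecular-grade water and hold at 95°C for 10 minutes to release DNA. Combine 1 µL with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water to 10 µL. Use a mip assay specific to L. pneumophila, since the report names that species.

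5. For MALDI-MS, wash away the medium with 1 mL LC/MS-grade water and resuspend in 300 µL. Add 900 µL ethanol, spin, remove all liquid and air-dry for at least 5 minutes. Extract proteins by resuspending in 25 µL 70% formic acid and adding 25 µL acetonitrile. Spin, place duplicate 1 µL spots of supernatant on the target, dry and cover each with 1 µL HCCA matrix. Identification requires at least one L. pneumophila score above 2.00.

6. If the first well does not confirm, repeat with other positive wells, because their contents can differ. Declare a false positive only when these also fail. When any well confirms, report the chair as positive and list its lines for disinfection.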